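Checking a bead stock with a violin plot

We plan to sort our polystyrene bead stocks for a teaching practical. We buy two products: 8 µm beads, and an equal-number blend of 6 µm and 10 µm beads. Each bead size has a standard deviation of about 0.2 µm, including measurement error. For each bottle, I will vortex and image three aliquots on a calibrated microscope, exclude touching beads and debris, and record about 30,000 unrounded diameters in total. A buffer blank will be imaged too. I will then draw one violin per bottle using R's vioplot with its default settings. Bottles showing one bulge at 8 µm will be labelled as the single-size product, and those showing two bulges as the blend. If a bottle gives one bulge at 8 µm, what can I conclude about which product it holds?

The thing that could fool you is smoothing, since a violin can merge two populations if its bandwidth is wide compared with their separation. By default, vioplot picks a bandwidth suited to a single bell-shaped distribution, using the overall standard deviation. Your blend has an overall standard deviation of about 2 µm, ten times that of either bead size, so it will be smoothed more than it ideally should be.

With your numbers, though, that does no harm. The two sizes are 4 µm apart, or twenty times the spread of either, so the blend contains essentially no beads near 8 µm. You do not need the exact bandwidth to see that this is enough. Merging the peaks would take a Gaussian kernel with a standard deviation of about 2 µm, half their separation, and even one of 1 µm would leave a deep waist between them. Oversmoothing would be a real concern for populations whose tails overlapped substantially, because their shallow dip is easily erased. Yours have a wide, empty gap.

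Nor should the handling create a central peak. Uneven sampling would change the relative sizes of the bulges without moving them from 6 and 10 µm. Touching beads are excluded, calibration fixes the scale, and the blank covers particles in the buffer.

You can therefore conclude that a bottle giving one bulge at 8 µm holds the single-size product. Use the default plot and label it as planned.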